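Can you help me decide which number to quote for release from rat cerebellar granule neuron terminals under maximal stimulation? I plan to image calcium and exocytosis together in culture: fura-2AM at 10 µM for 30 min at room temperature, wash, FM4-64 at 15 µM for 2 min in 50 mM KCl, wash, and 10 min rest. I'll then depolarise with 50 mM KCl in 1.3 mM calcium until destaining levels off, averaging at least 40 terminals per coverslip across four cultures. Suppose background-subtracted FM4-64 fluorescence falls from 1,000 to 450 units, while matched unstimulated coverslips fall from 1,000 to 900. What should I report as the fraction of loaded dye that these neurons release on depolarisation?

We have a 55% fall with stimulation and a 10% fall without it. Bleaching and background washout remove dye roughly in proportion to what remains, so with matched timing and illumination we correct by division. Subtracting to get 45% would charge the full control loss to terminals that had already released much of their dye.

What might not cancel? Both sets contain fura-2, but its calcium buffering matters mainly during stimulation, so our control cannot remove that effect. Buffering can appreciably reduce release after a brief action potential. Here, however, sustained KCl depolarisation keeps calcium entering and should largely fill the indicator. We also wait for a plateau and normalise to the dye actually loaded, so slightly slower release or lighter loading should barely move our fraction. Calcium-dependent fura-2 fluorescence should not intrude either, since suitable filters separate it well from the far-red FM4-64 signal.

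We should report that about 50% of the loaded dye is released, calculated as 1 − 450/900. We can describe this as destaining to plateau in 50 mM KCl, corrected for unstimulated loss, and give the raw 55% and control 10% falls alongside it.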